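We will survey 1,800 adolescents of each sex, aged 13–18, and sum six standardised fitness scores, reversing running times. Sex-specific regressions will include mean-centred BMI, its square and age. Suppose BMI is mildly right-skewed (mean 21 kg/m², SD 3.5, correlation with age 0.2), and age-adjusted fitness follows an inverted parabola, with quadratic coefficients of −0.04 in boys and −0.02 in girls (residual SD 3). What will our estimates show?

Because BMI is right-skewed, centring will leave it somewhat correlated with its square, and the heaviest adolescents will have the most influence on the curvature. Mild skew implies a correlation of roughly 0.3 to 0.4, which inflates standard errors by less than 10% relative to uncorrelated terms. The correlation with age adds very little. Neither biases the coefficients when the relationship is quadratic and age is in the model, so we will read the estimates as fitted.

With a BMI standard deviation of 3.5, the squared term has a standard deviation of roughly 17 to 20. Given 1,800 participants and a residual standard deviation of 3, each quadratic coefficient will have a standard error of about 0.004. We therefore expect estimates near −0.04 in boys, with a 95% interval of roughly −0.048 to −0.032, and near −0.02 in girls, with an interval of roughly −0.028 to −0.012. Both should be clearly negative.

We will test the sex difference directly. The expected gap of 0.02 has a standard error of about 0.006, giving roughly 90% power at the 5% level. Each peak will be calculated as mean BMI minus the linear coefficient divided by twice the quadratic coefficient.

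The estimates should show an inverted U in both sexes, about twice as sharply curved in boys. Five BMI units either side of the peak, predicted fitness will be about 1 point lower in boys and 0.5 points lower in girls.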